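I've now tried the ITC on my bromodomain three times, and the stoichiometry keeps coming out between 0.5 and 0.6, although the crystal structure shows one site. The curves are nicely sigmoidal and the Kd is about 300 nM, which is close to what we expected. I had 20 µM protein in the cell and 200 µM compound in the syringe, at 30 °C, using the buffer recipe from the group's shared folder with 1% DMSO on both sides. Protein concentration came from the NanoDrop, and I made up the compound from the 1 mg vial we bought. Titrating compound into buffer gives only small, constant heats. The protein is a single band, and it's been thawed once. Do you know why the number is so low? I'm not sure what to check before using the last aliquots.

Most likely one of your concentrations is wrong. An N of 0.55 means either that only about 11 µM of the protein can bind, or that the syringe really holds about 360 µM compound. With a c value near 40 and a clean blank, the fit itself should be reliable.

I'd check the compound first if you dissolved it in the vial assuming exactly 1 mg, because small vials can be overfilled. Measure the stock by quantitative NMR, by UV if you have an extinction coefficient, or by HPLC against an independent standard. Precipitated or impure compound would normally push N up.

Next comes the protein reading. Check that the NanoDrop used the extinction coefficient for your exact construct, including any tag, because the default of 1 absorbance unit per mg/mL can substantially overestimate a bromodomain. Spin the sample, blank against matched buffer and take a full spectrum. An A260/A280 much above 0.6 to 0.7 suggests nucleic acid, while absorbance at 320 to 340 nm suggests scattering. Oxidised DTT also absorbs at 280 nm, so see whether the shared recipe contains it.

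If both concentrations hold, part of the protein is probably misfolded or aggregated, which a gel won't show. Run a little on analytical SEC, and if there's aggregate, collect fresh monomer and titrate it that day at 20 to 25 °C. If it's all monomer, check whether your compound is bivalent, since bridging two bromodomains gives a true N of 0.5.

The most informative use of one aliquot is a titration with an accurately weighed, well-characterised ligand, such as (+)-JQ1 for a BET bromodomain. An N near 1 implicates your compound, while another 0.55 implicates the protein.

You can probably rescue the existing runs by refitting with corrected concentrations. A protein error leaves Kd and ΔH essentially unchanged, whereas a compound error shifts both, so don't simply fix N at 1 before you know which it is.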